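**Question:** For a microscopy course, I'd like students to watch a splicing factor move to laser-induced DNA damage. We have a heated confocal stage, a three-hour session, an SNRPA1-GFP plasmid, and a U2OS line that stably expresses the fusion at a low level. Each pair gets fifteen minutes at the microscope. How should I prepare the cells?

**Best answer:** You're relying on something to turn up at a new site while it is employed elsewhere. Whenever two uses share a limited resource, one can starve the other. Metabolic engineers meet this when enzymes anchored together on yeast fat droplets make less product than the best one anchored alone, probably because surface runs short.

In your cells, splicing and the laser track both call on SNRPA1. Straight from the incubator, the stable line will show little or nothing, and the class will leave believing that the protein can't respond.

The likely limit is how much protein is free, so prepare cells with more to spare. Transfect transiently and choose nuclei two to four times as bright as the stable line. Alternatively, give the stable cells 50 μM DRB or 100 nM spliceostatin A to inhibit transcription or splicing, staggering dishes so that each gets about an hour. Include vehicle and GFP-only dishes, explain that the stripe needn't reflect normal endogenous behaviour, and have students record immediately after firing.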